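A single protocol applied to unlike candidates favours whichever it happens to suit. In cell fusion assays, a peptide can replace a receptor's missing end, but the repair looks feeble on the intact receptor's schedule, probably because the repaired receptor engages more slowly.

In simulations, scaling all charges by one customary factor can describe magnesium binding acceptably while making calcium bind too weakly, probably because calcium keeps more of its charge. The binding site acquires a false preference.

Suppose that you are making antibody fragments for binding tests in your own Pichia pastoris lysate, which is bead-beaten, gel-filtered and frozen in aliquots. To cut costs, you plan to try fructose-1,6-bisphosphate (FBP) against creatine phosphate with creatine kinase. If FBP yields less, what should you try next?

Your lysate preparation, like that schedule or scaling factor, is shared by candidates with different needs. Creatine phosphate comes with its own enzyme. FBP depends on the lysate's glycolysis, which probably loses necessary small molecules on the column, so you could reject the better source.

We advise remaking the lysate without gel filtration or dialysis. Desalt one portion for comparison, and test both sources in both portions at 20 mM, with 35% lysate and one reporter. In crude Pichia lysate, FBP can give about twice the creatine phosphate yield, though evidence is limited. Please don't just add back NAD and phosphate: this doesn't appear to work, and NAD can lower yields in crude lysate.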